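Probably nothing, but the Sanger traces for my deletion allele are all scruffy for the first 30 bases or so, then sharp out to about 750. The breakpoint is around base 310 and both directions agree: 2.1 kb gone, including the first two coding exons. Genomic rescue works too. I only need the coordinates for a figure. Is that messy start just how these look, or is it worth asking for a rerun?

That messy start is normal, and there's no need for a rerun. The first 20 to 50 bases of a Sanger read are usually poor because very short fragments separate badly in the capillary. Your breakpoint sits well inside the clean stretch, and both directions agree.

For the figure, trim the ends, align the reads to the reference, and give the first and last deleted bases along with the genome release. Note any extra bases at the junction. If a few bases match both sides, the exact position is ambiguous, so pick one placement and mention the microhomology in the legend.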